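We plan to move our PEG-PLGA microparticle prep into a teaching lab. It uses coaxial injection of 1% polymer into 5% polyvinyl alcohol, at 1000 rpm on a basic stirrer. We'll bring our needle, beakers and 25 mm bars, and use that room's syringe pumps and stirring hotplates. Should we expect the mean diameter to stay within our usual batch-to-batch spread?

That spread comes from one apparatus, and you are applying it to another. Variation measured under a fixed setup leaves out the setup's own effect. Repeated simulations of a cyclic peptide, for instance, can all favour one wrong shape because they share a barrier, while a different protocol finds another shape.

Your batches all share a stirrer, so their spread may promise too much, and a shift could get blamed on the students.

Be prepared for a different mean. Stirrer models at identical rpm can differ by about a third in particle diameter, probably through delivered agitation, even when speed scaling makes that seem unlikely. The direction isn't predictable. Run your standard formulation on one designated hotplate, in three independent batches with at least 200 particles measured, and make that its baseline.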